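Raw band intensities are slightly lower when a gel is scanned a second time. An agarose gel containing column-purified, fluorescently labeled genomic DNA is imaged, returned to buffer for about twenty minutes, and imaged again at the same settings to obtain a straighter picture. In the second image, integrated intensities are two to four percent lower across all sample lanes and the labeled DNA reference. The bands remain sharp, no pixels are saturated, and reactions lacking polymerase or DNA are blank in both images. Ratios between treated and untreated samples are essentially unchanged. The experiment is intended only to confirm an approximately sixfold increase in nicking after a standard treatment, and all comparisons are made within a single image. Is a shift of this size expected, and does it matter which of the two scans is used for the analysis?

Yes, a uniform drop of two to four percent is unremarkable, and either scan is fine. Repositioning the gel, a small change in focus or surface liquid, and slight photobleaching can all produce a shift of that size. Because the reference and samples fell together, it cancels in your within-image ratios and has no bearing on a sixfold increase.

Use the straighter image if it makes the bands easier to box, take all measurements from that scan with the same background method, and keep both originals with a note of which you analyzed. There is no need to correct the values or repeat the gel.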